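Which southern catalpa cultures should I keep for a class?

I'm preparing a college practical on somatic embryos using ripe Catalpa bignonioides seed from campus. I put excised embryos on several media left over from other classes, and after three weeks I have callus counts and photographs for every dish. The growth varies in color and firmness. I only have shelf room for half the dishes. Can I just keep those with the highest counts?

Recount by color first, and reserve space for any green, compact callus. A high total can consist of tissue that won't survive its next transfer.

The reason for caution is a relative, Catalpa bungei. Its mature embryos tend to form brown, dying callus on the textbook mix of 2,4-D and little cytokinin. MS with 1.5 mg/L benzyladenine (BA) and 0.2 mg/L naphthaleneacetic acid (NAA) instead encourages green callus, which only later yields embryogenic tissue. If none of your leftovers resembles that medium, start a few dishes on it in the dark.

Bring green pieces into the light on DKW plus 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA. Once they are yellow-green, switch to MS plus 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA, and inspect after about 20 days. Expect a minority to respond at best.

Support for this route is narrow even in C. bungei, and your species may differ. Keep some healthy yellow callus too, and see which type makes embryos before scheduling the class.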